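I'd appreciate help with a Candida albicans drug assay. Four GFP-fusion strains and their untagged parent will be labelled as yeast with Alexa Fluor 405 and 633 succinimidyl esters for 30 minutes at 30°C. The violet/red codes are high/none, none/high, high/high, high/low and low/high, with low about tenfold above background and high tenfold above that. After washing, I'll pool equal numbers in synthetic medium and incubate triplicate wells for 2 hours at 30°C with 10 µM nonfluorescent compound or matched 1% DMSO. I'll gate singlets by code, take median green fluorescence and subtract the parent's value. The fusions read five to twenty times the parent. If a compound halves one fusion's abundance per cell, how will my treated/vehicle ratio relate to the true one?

All five of your codes include at least one high channel, and none is none/none. That matters because succinimidyl esters attach covalently, mainly to cell wall proteins, and buds build mostly new wall. Mothers keep their label, while separated daughters are nearly unlabelled and fall outside every gate.

Could dye loss or uneven staining still put cells in the wrong gate? A high/high cell would have to be about threefold dimmer in one channel just to reach the high/low boundary, and tenfold dimmer to reach that population's centre. Two hours allows roughly one doubling, so even equal sharing of dye would cost only about twofold. Growth and cell size also move both colours together, preserving the ratio that distinguishes your codes. The few cells that do stray will barely move a median, so misassignment won't materially affect the result.

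Neither dye contributes much to the GFP channel, and subtracting the parent from the same well removes autofluorescence under the same treatment. Taking the parent as 1, your weakest fusion falls from 5 to 3 when its abundance halves, giving (3 − 1)/(5 − 1) = 0.5. Your brightest falls from 20 to 10.5, giving 9.5/19 = 0.5.

Your treated/vehicle ratio should therefore be about 0.5, closely matching the true one, with a little more scatter for the dimmer fusions. Unaffected fusions should stay near 1.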